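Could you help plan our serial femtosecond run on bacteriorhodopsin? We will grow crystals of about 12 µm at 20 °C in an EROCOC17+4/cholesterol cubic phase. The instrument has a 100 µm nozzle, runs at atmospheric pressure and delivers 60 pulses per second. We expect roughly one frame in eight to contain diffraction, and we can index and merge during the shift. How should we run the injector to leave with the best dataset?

The yield of indexed patterns can depend strongly on injector temperature. With 5–10 µm A2A receptor crystals in your lipid mixture, a 75 µm nozzle and 30 Hz pulses, running at 4 °C gives nearly twice as many as at 20 °C, though only about a third more reflection measurements. Simply injecting at your growth temperature could therefore waste beamtime. The benefit is not established for your protein, nozzle or pulse rate, so start with a comparison.

1. Before traveling, confirm that both crystals and matrix tolerate 4 °C. If either does not, stay warm.

2. Insulate the injector. From one loading, collect short blocks at 20, 4 and 20 °C, letting each temperature settle. Hold flow, sheath gas, beam and processing settings fixed. The second warm block reveals drift that you might otherwise credit to cooling.

3. Watch the lipid scattering while cold. A diffuse band near 4.6 Å indicates fluid chains, without proving that the phase is cubic. Sharp lipid rings mean you should go back to 20 °C. Lumpy flow alone is no reason to stop.

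4. Discard consecutive patterns that repeat an orientation, since a lingering lump may be hit more than once.

5. Compare indexed patterns per minute. Do not rank blocks by the percentage of hits indexed, which can fall while yield rises. If the unindexed hits mostly show overlapping lattices, try multi-lattice indexing before diluting.

6. Compare merging statistics for equal beamtime. This comparison matters most, as pattern counts can overstate the benefit.

The blocks will tell you whether cooling helps, but not whether a wider stream or one that stays in the beam is responsible. If the warm blocks disagree widely, reload and repeat. Collect at 4 °C if its merged data beat both warm blocks by more than those differ from each other, and otherwise use 20 °C.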